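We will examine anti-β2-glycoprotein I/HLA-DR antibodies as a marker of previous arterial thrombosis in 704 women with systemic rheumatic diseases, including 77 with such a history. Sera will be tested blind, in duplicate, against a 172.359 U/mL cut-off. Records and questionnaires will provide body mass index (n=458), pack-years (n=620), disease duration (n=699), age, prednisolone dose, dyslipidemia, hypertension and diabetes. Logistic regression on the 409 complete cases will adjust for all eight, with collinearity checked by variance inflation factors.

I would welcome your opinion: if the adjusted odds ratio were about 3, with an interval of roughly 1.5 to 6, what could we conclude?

You could conclude that antibody positivity is associated with previous arterial thrombosis in these women, with about three times the odds after adjustment for the eight covariates. The interval supports anything from a moderate to a strong association.

Losing 295 of the 704 women raises the question of whether the complete cases could give a misleading result. However, an odds ratio tolerates a good deal of selection. If women with thrombosis have fuller records, that changes the model's intercept and leaves the antibody odds ratio intact. Selection on modelled covariates, such as age or diabetes, is likewise accommodated. To manufacture an odds ratio of 3, completeness would have to depend strongly on antibody status and thrombosis in combination, for example through antibody-negative cases being retained at a third of the rate of everyone else. Here, missing body mass index accounts for 246 of the exclusions, and there is little reason for the recording of height and weight to track a separately measured research antibody in that way. The main cost is precision, with roughly 45 events remaining if losses are proportional, and your wide interval reflects that.

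Report the estimate and interval as a complete-case result, giving the number of events. Because the sera are tested after the events, the finding supports the antibody as a marker of thrombotic history, which is the question you set out to answer.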